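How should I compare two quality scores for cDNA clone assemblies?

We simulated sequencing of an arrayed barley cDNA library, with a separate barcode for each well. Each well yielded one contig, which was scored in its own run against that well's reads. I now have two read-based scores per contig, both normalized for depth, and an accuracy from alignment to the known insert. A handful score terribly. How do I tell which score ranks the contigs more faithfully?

Compute one Spearman correlation with accuracy for each score, using all the matched contigs, including the terrible ones. The ordinary comparison suits your design.

The time to be wary is when a whole assembly is scored together and reads are divided probabilistically among overlapping contigs. A correct contig nested in a longer one can then be stripped of its reads and land at the minimum score. Enough of those can decide which scorer looks better, so the result has to be shown both with and without them.

In your setup, each run contains a single contig. It has no competitor to take its reads, even if another well holds the same insert. A terrible score is therefore the scorer's judgment of that contig, and it should count for or against the scorer.

Give ties their average rank. To get an interval for the difference, resample wells with replacement, keeping both scores and the accuracy together, and recalculate the difference each time. Report that interval with the two coefficients and the number of wells.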